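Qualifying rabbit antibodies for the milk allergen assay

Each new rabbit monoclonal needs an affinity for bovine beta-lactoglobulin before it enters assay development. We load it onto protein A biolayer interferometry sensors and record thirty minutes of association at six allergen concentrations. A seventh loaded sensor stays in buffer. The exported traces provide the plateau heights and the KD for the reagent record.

Subtracting the buffer sensor is customary, but some antibodies leave protein A faster after binding antigen. Even with a steady reference, a plateau may be binding offset by loss.

1. Dip equally loaded sensors into top-concentration allergen, unrelated protein and buffer to isolate antigen-specific effects.
2. Record for up to two hours, because stopping at the plateau hides the decline.
3. Inspect raw traces. Falling faster than the reference only with allergen indicates induced release.
4. If so, measure with antibody coupled covalently to amine-reactive sensors, which prevents its escape.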